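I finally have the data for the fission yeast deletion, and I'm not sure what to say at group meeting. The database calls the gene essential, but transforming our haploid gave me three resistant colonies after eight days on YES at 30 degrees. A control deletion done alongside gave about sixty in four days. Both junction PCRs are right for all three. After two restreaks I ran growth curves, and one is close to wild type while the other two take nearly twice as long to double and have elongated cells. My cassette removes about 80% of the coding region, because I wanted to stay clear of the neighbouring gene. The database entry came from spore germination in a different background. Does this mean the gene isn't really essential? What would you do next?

Not yet. Three late colonies with differing phenotypes suggest that the gene is essential or nearly so, and that you selected rare survivors. The healthy one may retain a wild-type copy through diploidy or duplication, which junction PCRs cannot exclude, or carry a suppressor. The slow pair could be suppressed too, or show the true phenotype of your partial deletion in this background.

I would work in this order:

1. Freeze all three now, as further passaging selects faster growers.
2. Run a PCR inside the deleted region, with the parent as a positive control. Check ploidy on phloxin B or by flow cytometry, since diploids are also longer.
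3. Delete one copy in a diploid of your background and dissect about twenty tetrads, allowing ten days. Two viable, drug-sensitive spores per tetrad supports essentiality, whereas consistently slow resistant colonies mean your allele is viable. Examine the failures for microcolonies.
4. If it is viable, remove the remaining coding sequence or disrupt it with early stops, sparing the neighbour. If it is lethal, backcross your survivors to look for suppressors.

At group meeting, show the counts, curves and cells, and say: "I recovered rare, correctly targeted integrants with variable growth. I'm checking for a retained copy, and tetrads will test essentiality."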